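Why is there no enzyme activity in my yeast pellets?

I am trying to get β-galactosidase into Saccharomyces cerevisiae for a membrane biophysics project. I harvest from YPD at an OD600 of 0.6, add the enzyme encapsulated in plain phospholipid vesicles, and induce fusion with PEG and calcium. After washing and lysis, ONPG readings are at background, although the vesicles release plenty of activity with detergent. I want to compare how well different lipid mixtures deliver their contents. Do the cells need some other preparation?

Yes, make spheroplasts, as is usual for fusion experiments.

Wall removal is wasted effort when protein is carried by the cell-penetrating peptide Xfect. That reagent gets even β-galactosidase into intact S. cerevisiae about as well as into spheroplasts, so its users should work on buffer and growth phase. Your enzyme, however, is inside plain lipid vesicles with no peptide. Fusion requires the vesicle bilayer to touch the plasma membrane, and the wall keeps them apart.

Suspend the cells in buffered 1 M sorbitol and digest with Zymolyase at 30°C. Follow progress by diluting small samples into water, where spheroplasts burst and turbidity drops. Once most cells are converted, spin gently, wash away the digestion mixture, and carry out your PEG and calcium treatment. Maintain osmotic support until you are ready to lyse.

Split one spheroplast batch among all the lipid mixtures so that uneven digestion cannot skew the ranking. Include a sample without PEG and calcium, and another with empty vesicles plus free enzyme, because material stuck outside can also turn ONPG yellow.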